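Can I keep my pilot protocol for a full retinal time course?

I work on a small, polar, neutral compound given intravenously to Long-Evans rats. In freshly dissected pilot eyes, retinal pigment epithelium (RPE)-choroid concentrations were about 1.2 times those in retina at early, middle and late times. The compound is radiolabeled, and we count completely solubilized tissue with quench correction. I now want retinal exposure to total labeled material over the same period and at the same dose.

You can keep it, and the deciding fact is your tissue ratio of about 1.2.

Retina taken fresh from a pigmented eye often brings a little RPE-choroid along. That causes serious bias when melanin binding makes the stray tissue tens or hundreds of times richer in drug, which is when a 90-minute formalin fixation is useful. Your two tissues hold nearly the same concentration throughout the sampling period. Since you dissolve them completely, there is also no unextracted pigment pellet hiding a larger store.

To put a size on the error, multiply the true retinal value by 1 + f(R − 1). Here f is the fraction of sample mass that is really RPE-choroid, and R is that tissue's concentration relative to retina. Even assuming 5% carryover, the factor is 1 + 0.05 × 0.2, or 1.01. Removing a 1% bias would not justify validating a fixation step.

Run the time course like this.

1. Collect any aqueous and vitreous you need immediately after euthanasia, before taking out the globe.
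2. Remove the eye, trim away attached tissue and blot off blood.
3. Open it along the limbus and set aside the cornea, iris-ciliary body and lens.
4. Cut the cup into quarters and remove leftover vitreous. Detach the retina at the ora serrata and optic nerve, ease it away, and pick off visible specks.
5. Strip the RPE-choroid from the sclera, avoiding ciliary tissue, and weigh each sample promptly.
6. Solubilize and count with the same blanks and quench correction as in the pilot.
7. Convert the counts to compound equivalents per gram, average the eyes within each rat, and apply the trapezoidal rule to the mean concentrations at each time.

Report that area as retinal exposure to total labeled material.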